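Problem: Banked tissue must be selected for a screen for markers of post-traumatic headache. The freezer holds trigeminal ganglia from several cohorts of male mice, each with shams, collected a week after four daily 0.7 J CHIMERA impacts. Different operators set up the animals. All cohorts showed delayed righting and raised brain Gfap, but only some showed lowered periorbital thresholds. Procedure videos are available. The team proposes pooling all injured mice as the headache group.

Likely cause: The operators may have struck different places. Hits over bregma can produce allodynia while identical hits about 5 mm forward leave thresholds near sham. Both can delay righting and raise brain glial markers, so neither observation justifies the headache label. Pooling could dilute pain-related signals and select general injury markers.

Remedy: Establish placement before spending tissue.

1. Have someone blind to thresholds classify the videos as bregma, anterior or uncertain.
2. Express thresholds relative to each cohort's shams, and estimate the difference between sites with a confidence interval.
3. Use cohorts with bregma contact and demonstrated allodynia for the main screen, checking trigeminal Egr1 for support. Analyze the others separately.
4. If placement cannot be recovered, or cannot be separated from operator, have one person run sham, bregma and anterior groups at equal energy with an inked piston.

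Limits: The site effect rests on sparse evidence in males at one time point, with no sharp boundary known. Do not label anterior mice pain-free, because spontaneous pain or changes on other days remain possible.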